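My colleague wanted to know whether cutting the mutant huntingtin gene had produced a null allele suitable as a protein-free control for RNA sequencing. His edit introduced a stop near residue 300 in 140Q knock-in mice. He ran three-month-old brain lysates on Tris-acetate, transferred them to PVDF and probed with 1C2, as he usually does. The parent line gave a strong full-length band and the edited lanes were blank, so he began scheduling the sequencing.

The sequencing should wait, because these supposed nulls may still make exon 1-sized mutant huntingtin. At endogenous abundance, that species can escape 1C2 despite carrying the entire expansion, and it can be lost on PVDF. Seeing full-length protein rules out neither failure.

He should repeat the blot with nitrocellulose and mEM48, titrating from 1:50, after checking that the human exon 1 epitope is intact. Loading whole sonicated RIPA lysate and transferring the stacking region will let him see aggregates along with the soluble form.

Nor should he search by predicted mass. An allele this long can still give just the small fragment, at approximately 50 kDa on a Tris-glycine gradient or approaching 100 kDa on his present gels. He needs a neighboring lane of exon 1 transgenic lysate with about 140 repeats, plus wild type to exclude IgG heavy chain.

Not every laboratory gets the same results with these reagents, so he should run his old and new conditions side by side. A mutant-specific band would disqualify the line as a protein-free control.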